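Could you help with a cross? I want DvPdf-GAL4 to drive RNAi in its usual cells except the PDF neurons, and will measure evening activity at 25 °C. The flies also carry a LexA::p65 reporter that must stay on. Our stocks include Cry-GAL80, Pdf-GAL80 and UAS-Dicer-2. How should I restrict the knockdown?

You might fear that GAL80 would shut off your reporter, but LexA::p65 lacks the GAL4 activation domain that it binds.

The more relevant issue is that you need repression throughout a cell group. Cells missed by any such subtraction keep contributing, and their effects get assigned elsewhere. That requires a repressor that fails against the particular driver in those cells. One Cry-GAL80 copy does fail in this way, leaving DvPdf-GAL4 active in PDF-positive small ventrolateral neurons despite their CRY.

You have Pdf-GAL80, however, which is known to block this very driver in exactly the neurons you want excluded. Make the ordinary cross, combining DvPdf-GAL4, Pdf-GAL80 and your RNAi. Run your usual parental controls, and read the result as knockdown in the driver's PDF-negative cells.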